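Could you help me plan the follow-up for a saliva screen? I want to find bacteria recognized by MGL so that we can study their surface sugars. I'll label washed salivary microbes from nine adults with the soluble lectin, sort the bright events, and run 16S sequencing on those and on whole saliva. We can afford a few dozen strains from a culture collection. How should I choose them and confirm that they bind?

Most people would first discard everything undetected in whole saliva, then buy the most enriched of what remains. In human feces sorted with MGL or langerin, that loses real leads: some variants recur only in positive fractions, and matching strains can bind specifically despite looking like contaminants. Saliva is a different body site, so check for the same risk before spending your budget.

1. Add controls to the sort. From one stained sample, collect equal numbers of bright and negative events. Take a tube with no saliva through staining and sorting too, and sequence all three.
2. Make two lists. For variants detected in whole saliva, divide their bright-fraction relative abundance by their starting relative abundance. List the others without scores if they recur across donors, as there is no measured value to divide by.
3. Use the controls to rank that second list. Favor variants concentrated in the bright gate. Comparable levels in the negative gate mean that recurrence offers no support for binding. Reads in the saliva-free tube point to an external source, whether or not the organism binds.
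4. Buy every species matching each variant you choose. One variant can cover both binding and non-binding species, so a single representative could mislead you. Don't reject a species for having an odd habitat.
5. Stain pure cultures with MGL at 25 µg/mL and over 0–50 µg/mL, with 2 mM CaCl₂ in the buffer, and analyze them by flow cytometry.
6. Require the signal to be blocked by 100 mM GalNAc and, independently, by 10 mM EGTA.
7. Write up sequence detections and culture results separately. A binding strain need not have been in your sort or anyone's mouth, and a non-binding one may carry different glycans from the sorted cells.

Take the strains that pass both blocks into your surface-sugar work, whichever list they came from.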